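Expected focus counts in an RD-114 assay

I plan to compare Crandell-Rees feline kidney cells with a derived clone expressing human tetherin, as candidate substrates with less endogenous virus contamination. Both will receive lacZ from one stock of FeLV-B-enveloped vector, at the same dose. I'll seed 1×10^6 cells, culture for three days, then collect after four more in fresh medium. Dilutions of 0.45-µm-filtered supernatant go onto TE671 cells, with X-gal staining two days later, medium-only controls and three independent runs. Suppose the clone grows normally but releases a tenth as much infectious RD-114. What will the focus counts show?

Each blue focus requires lacZ RNA to be transcribed in the feline cells, packaged by RD-114, released and delivered to a TE671 cell, so the question is whether anything else along that route differs between your lines.

Unequal marking would distort the ratio. However, tetherin acts on release, and FeLV-B uses a different receptor from RD-114, so the same dose should transduce both lines similarly. Staining spare producer wells would confirm that. RD-114 can package the usual murine retroviral lacZ vectors, and it should package a similar fraction in each line.

Leftover input vector could also reach TE671 cells and give both lines a common background. But you replace the medium on day three, and these particles lose infectivity over hours at 37°C, so very little should survive to day seven. Replication-competent FeLV-B in the stock would be different, because it could mobilise lacZ itself, but that should not arise with an ordinary helper-free vector.

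Tethered particles stay with the cells or are removed with debris by the filter, while free particles should suffer similar filtration and decay losses in both samples. Two days on TE671 cells allows little secondary spread, so counts at suitable dilutions should stay proportional to input.

You should see roughly a tenth as many foci from the clone as from the parental cells, after correcting for dilution, and essentially none in the medium-only controls. Use dilutions with well-separated foci. The counts measure lacZ-carrying particles, so they give a fair relative measure of infectious RD-114 release rather than its absolute titre.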